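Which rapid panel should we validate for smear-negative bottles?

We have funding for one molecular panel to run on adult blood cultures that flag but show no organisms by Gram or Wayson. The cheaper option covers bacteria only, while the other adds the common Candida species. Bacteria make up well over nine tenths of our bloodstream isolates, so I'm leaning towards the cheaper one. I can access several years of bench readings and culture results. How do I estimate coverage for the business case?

Calculate coverage among the isolates that both smears missed, because those are what the panel will face. Common bacteria are usually visible, and Wayson picks up most of the faint Gram-negative rods. Yeasts missed once tend to be missed again. A bacteria-only panel could therefore lack targets for around half of your relevant isolates, chiefly Candida albicans.

Link the original, unamended smear readings to final identifications and drop quality control bottles. For each group, count first-Gram detections (G), Wayson-only detections (W) and double misses (M). A panel's potential coverage is the number of double misses on its target list divided by all double misses. If your patient mix is changing, multiply each group's expected prevalence by M/(G+W+M), rescale the products to total one, and add up the covered shares.

Include no-growth bottles in the cost, since they will probably consume most of the tests. Also, a listed target does not guarantee detection in these bottles, so validation must establish that.

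I would provisionally favour the Candida panel. The evidence for yeast dominance is narrow, though, so let your own counts decide.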